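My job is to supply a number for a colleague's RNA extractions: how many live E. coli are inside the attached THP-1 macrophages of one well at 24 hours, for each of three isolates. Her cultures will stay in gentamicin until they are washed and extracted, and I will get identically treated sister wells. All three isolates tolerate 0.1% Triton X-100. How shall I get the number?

Detergent damage is the familiar worry, but these isolates tolerate the Triton I would use.

This is a single look at a single compartment, and such a look cannot distinguish destruction from departure. An isolate that often leaves macrophages alive dies in gentamicin and seems efficiently cleared, however healthy the culture appears. That may well happen in these wells.

It only becomes an error, though, if I turn the count into a claim about killing. She needs to know what is inside at harvest, and bacteria that have left are missing from her cells just as they are from mine.

I'll keep gentamicin on until 24 hours, wash as she does, lyse in 0.1% Triton, plate dilutions and report intracellular colony-forming units per well.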